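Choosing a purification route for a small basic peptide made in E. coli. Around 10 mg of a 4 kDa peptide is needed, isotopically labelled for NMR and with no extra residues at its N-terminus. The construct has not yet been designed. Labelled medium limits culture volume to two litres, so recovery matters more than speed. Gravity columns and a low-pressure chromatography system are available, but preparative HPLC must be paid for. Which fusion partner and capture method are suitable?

Use His6-SUMO with nickel capture. Ulp1 protease leaves a native N-terminus, provided the first residue isn't proline.

1. Express in BL21(DE3) in labelled M9, testing unlabelled first. You need roughly 70 to 80 mg of fusion to allow for losses, so grow in LB and transfer cells into M9 at high density if yields fall short.
2. Capture on Ni-NTA in 500 mM NaCl, then dialyse the eluate into 150 mM before adding His-tagged Ulp1, so the free peptide can't escape.
3. Remove SUMO and protease on nickel.
4. Polish on SP Sepharose with a salt gradient, which should make HPLC unnecessary.
5. Desalt on Sephadex G-10 and confirm the mass.

Basic peptide fusions can bind nickel poorly. If unlabelled fusion flows through, try 0.2% sarkosyl in the unclarified lysate (15 to 18 hours, room temperature) and elution buffer. Dialyse it out before cleavage and check for clipping.

Use low-binding tubes throughout. If the peptide is toxic or degraded, switch to an insoluble ketosteroid isomerase fusion with cyanogen bromide cleavage, provided there is no internal methionine.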